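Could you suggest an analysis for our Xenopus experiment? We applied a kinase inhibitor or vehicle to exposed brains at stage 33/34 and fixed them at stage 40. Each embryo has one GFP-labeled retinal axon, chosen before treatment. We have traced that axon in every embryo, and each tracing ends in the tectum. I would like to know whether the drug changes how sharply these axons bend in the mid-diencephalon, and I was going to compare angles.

A turn angle describes only axons that completed the turn. That matters in a bulk-filled tract, where many axons can stop at the bend while the rest give a normal angle. There you would divide the greatest width beyond the bend by the width at it.

Your axons were chosen before treatment and all reached the tectum, so none has dropped out of the measurement. Compare angles as planned. Code the tracings, measure each bend against the same anatomical landmarks, and report the difference between groups with a confidence interval.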